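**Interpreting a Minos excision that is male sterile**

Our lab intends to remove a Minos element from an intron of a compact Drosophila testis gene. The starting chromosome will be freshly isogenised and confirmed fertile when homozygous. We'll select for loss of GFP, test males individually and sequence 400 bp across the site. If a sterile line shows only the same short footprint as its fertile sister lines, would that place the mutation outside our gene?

**Best answer**

An old sterile mutation floating in the stock is the standard suspect, but your fertile, isogenised parent deals with that. What remains is the inference that matching junctions mean matching genes. Each break is mended separately, and two products can agree at the seam while differing farther along.

Your sterile and fertile sisters could thus differ in an exon beyond the 400 bp, and you would lose a useful allele by calling it an outside hit.

P-element lines with no remnant can have indels of only a few bases 1–2 kb from the site, probably introduced by repair. That evidence is limited and doesn't establish the same for Minos, but it justifies checking.

From homozygous males, sequence the complete gene and promoter in overlapping fragments, taking in at least 2 kb per side. Compare with the parental chromosome and a fertile sister, and confirm private changes with a new PCR. Also put the chromosome over a spanning deficiency. Fertility would support a mutation elsewhere, whereas sterility with unchanged sequence means you should extend the sequencing.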